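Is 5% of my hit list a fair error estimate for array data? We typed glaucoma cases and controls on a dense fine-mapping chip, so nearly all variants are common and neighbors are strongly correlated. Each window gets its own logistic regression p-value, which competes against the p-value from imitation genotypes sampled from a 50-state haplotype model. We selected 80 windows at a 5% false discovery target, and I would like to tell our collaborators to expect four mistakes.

Treat that 5% as nominal for now. Hidden Markov model knockoffs can exceed their target when windows are tested marginally, and common chip variants are not exempt. The likely cause is that null windows inherit signal from correlated causal variants more strongly than their knockoffs do.

Preferably, switch to sequential regression knockoffs. Cluster tightly linked variants, regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs, and add shuffled residuals to the fitted values. Build five sets jointly and rerun the filter for multiple knockoffs, using identical tests and ancestry covariates throughout.

Whichever generator you use, test it with your actual score. Simulate hundreds of case-control traits from your chip genotypes with realistic, known causal effects. Run the full pipeline and average the share of selected windows containing no causal variant, with empty lists contributing zero. Shuffling case labels cannot substitute, because it removes the signal that leaks.

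Multiply the count by 0.05 only if calibration holds, and otherwise report the simulated rate. No general correction factor is known, and this failure has not been established for joint scores such as lasso coefficients.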